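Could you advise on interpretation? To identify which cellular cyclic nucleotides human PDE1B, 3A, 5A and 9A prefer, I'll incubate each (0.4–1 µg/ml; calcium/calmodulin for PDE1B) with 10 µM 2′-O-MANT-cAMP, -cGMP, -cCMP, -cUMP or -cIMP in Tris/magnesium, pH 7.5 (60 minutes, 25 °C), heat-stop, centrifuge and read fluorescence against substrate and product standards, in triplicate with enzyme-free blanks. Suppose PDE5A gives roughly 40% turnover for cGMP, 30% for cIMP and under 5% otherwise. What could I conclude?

Your question concerns cellular nucleotides, but each enzyme will see a molecule whose 2′-hydroxyl has been replaced by an aromatic ester about as large as the base itself. That group sits beside the cyclic phosphate being attacked, so it has to be accommodated in or at the mouth of the catalytic pocket. It removes a hydrogen-bond donor and adds both bulk and hydrophobic contacts.

Using the same tag throughout would help if it affected every substrate equally, but there is little reason to expect that. A small pyrimidine and a larger purine sit differently, and the tag could supply missing contacts for one while displacing the other. The effect can also differ among your four enzymes. Your 40% and 30% turnovers correspond to only about a 1.4-fold rate difference, or roughly 0.2 kcal/mol, which the tag could easily reverse. Even a tenfold gap requires only about 1.4 kcal/mol, within reach of such a substituent. PDE5A's established preference for cGMP over cAMP makes that part of your pattern credible, but does not validate the other three nucleotides.

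A single concentration and time also mix affinity with catalytic speed. Depletion at 40% compresses the differences modestly without changing their order, but the ranking at 10 µM need not hold at lower cellular concentrations.

You could conclude that, under these conditions, PDE5A hydrolyses MANT-cGMP and MANT-cIMP at broadly similar rates and the other three derivatives poorly. That makes natural cIMP a good candidate substrate. It would not show that cIMP is handled three-quarters as well as cGMP, or that natural cCMP and cUMP are rejected. To establish cellular substrate preferences, run all five unmodified nucleotides with each enzyme, measure the nucleoside monophosphates by HPLC or LC-MS, and compare kcat/Km from initial rates across concentrations. Include the apparent negatives, since a MANT screen could wrongly discard them.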